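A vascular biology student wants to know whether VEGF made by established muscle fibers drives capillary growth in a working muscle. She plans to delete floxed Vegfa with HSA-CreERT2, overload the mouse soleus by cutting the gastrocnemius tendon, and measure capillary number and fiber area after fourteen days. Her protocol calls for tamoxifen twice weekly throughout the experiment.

**Which cells might lose Vegfa?**

Fibers will, but activated satellite cells may too, since differentiation switches on HSA, probably ahead of fusion. Poor capillary growth could reflect either source.

**How should she dose?**

She should give five daily doses, wait two weeks, and operate without further tamoxifen. Fusion will import intact alleles, so she should measure restored fiber Vegfa by in situ hybridization. Substantial restoration would make a negative result uninformative.

**Is the extra deletion certain?**

No. Support is limited and varies between laboratories. She should assay recombination in sorted myogenic cells, differentiating ones included, around days 3–7.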